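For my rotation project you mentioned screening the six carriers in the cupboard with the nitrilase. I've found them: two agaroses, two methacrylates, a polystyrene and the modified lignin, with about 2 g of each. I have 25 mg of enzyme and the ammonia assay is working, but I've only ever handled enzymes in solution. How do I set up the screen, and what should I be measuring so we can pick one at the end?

Give each carrier the same enzyme load and pick on activity per gram after reuse.

- Check the labels for any activation needed. Prewet the polystyrene with ethanol, then rinse everything with buffer.
- In duplicate, tumble 100 mg of drained carrier with 1 mg enzyme in 1 mL phosphate, pH 7.5, overnight at 4 °C. That uses 12 mg. Keep a carrier-free control alongside.
- Measure protein and activity in the supernatants and washes to see what bound.
- Assay the washed beads with shaking, taking early time points. Include enzyme-free carriers spiked with ammonia, since carriers can bind it and lignin adds colour.
- Reuse five times, washing between runs.

Avoid Tris and ammonium salts, and skip magnetic stirring, which grinds beads. Retest the best two at higher loading.

If the lignin or polystyrene binds well but shows little activity, exposed hydrophobic surface may be responsible. Strong binding with any reactive groups quenched beforehand supports that, and denser functionalisation or a polyethyleneimine coating may help.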